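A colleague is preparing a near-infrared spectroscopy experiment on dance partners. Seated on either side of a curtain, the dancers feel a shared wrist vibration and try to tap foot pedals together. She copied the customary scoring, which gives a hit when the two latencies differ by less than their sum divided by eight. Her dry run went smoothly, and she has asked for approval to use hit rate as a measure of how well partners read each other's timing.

Make the tolerance shrink smoothly for quick taps before collecting data. At present, dancers can score just by reacting immediately, because their fastest latencies will be alike. Convert each latency t, in seconds, to A = (exp(t) − 1)/2.5 below 1.6 s, leaving A = t otherwise. Count a hit when the original latencies differ by less than (A1 + A2)/8. Explain that hurrying makes scoring harder, keeping the calculation and breakpoint private. This remedy has a mixed record across labs, so verify on these pedals that rushing loses to deliberate coordination.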